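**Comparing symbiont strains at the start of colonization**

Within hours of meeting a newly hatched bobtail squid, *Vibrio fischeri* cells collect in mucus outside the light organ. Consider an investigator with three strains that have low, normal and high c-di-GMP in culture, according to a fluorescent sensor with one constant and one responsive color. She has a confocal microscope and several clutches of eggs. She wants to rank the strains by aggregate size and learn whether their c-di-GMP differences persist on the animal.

A sensor of this kind is expressed most heavily in the cells with the most c-di-GMP, so its side effects need not cancel between strains. It may perform well in culture yet disperse the highest strain in the host, potentially reversing the size ranking.

Size must therefore come from separate animals, inoculated with bacteria bearing constitutive GFP alone. Make these the largest groups, since size differences can be hard to resolve, and include animals without aggregates. Run sensor-only groups alongside them at the same dose, imaging all at roughly three hours.

Next, compare the two versions of every strain for aggregate area, count and compactness, highest signal first. Where they agree, outline aggregates in the constant color and divide background-subtracted responsive signal by background-subtracted constant signal. Where they differ, neither size nor c-di-GMP from the sensor animals is dependable. A third label, such as constitutive mCherry, shows which construct is aberrant, while culture and seawater readings supply indirect evidence only.

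How widely this disruption occurs is unknown. One construct suffices once every strain passes the comparison in the host.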